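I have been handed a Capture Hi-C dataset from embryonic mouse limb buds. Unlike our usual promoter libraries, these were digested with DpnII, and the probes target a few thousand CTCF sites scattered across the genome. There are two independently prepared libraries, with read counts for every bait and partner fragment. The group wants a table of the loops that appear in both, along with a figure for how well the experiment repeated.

The baits are still dispersed, and a four-base cutter spreads reads over more fragments. Sparse sampling will shift summits, so an exact join would discard shared loops. With promoter baits, exact agreement runs from under 10% for ChiCMaxima to about half for GOTHiC, and higher need not mean better.

I'll drop trans and bait-to-bait contacts, then call each library separately. That means loess smoothing within 1.5 Mb of each bait (span 0.05) and finding maxima in windows of 20 covered fragments. Window size matters most, so I'll also try 50. Smoothed maxima must exceed the bait's geometric mean count over covered fragments in their 30 kb distance bin.

The essential step is measuring each call's distance to the nearest same-bait call in the other library and choosing a tolerance from that distribution. I'll start at 20 kb, which can suit four-base cutters too, and keep calls supported in both. I'll report exact and tolerant matches as fractions of each library's calls.

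This won't resolve individual regulatory elements. Labs' results are also mixed, so I'll overlay quantile-normalized, smoothed profiles to check that the peaks really recur.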